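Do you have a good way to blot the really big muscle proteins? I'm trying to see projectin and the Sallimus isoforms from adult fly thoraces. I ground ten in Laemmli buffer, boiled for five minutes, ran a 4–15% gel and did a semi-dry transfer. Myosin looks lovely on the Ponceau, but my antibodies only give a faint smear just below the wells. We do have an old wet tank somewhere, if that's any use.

Yes, use a vertical SDS-agarose gel, stop boiling the samples and dig out that wet tank. Projectin is roughly 1 MDa and the large Sallimus isoforms run from about 500 kDa to 2 MDa, so they barely enter your gel. Boiling can aggregate them, and semi-dry transfer leaves much behind.

- Freeze ten thoraces in liquid nitrogen and grind in about 100 µl of 8 M urea, 2 M thiourea, 3% SDS, 75 mM DTT and 50 mM Tris, pH 6.8, with protease inhibitors. Warm at 60°C for ten minutes, spin and store single-use aliquots at −80°C.
- Cast 1% high-strength agarose, such as SeaKem Gold, in 30% glycerol, 50 mM Tris, 384 mM glycine and 0.1% SDS. Pour between warmed plates over a 1 cm acrylamide plug, which stops the gel sliding out.
- Load a quarter, a half and one thorax equivalent. Run cold at about 15 mA per gel in the same buffer without glycerol, adding 10 mM mercaptoethanol to the upper chamber. Stop while myosin is still on the gel.
- Transfer to 0.45 µm PVDF in Tris-glycine with 0.05% SDS, 5% methanol and 10 mM mercaptoethanol. Start with 40 V for two to three hours in the cold.

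Coomassie-stain a spare lane before transfer and the remaining gel afterwards. Sharp high bands left behind mean you need a longer transfer. A downward smear before transfer suggests proteolysis, while material stuck in the wells suggests aggregation or overloading. If the bands reach the membrane but give no signal, check the antibody dilution and which isoforms carry its epitope.

Include a lane of legs, too. Thoraces are mostly flight muscle, which makes short Sallimus isoforms such as kettin, so the longest forms will be faint even on a good blot.

If you mainly need kettin, a precast 3–8% Tris-acetate gel with a long run and overnight wet transfer is easier, though it resolves the largest isoforms poorly.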